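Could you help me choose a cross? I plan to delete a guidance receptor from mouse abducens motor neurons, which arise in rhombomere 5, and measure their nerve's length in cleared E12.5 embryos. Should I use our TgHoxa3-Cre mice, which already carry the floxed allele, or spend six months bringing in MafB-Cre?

You're relying on one tool to reach every cell of interest, which can go badly. Early after a heart attack, an activation reporter overlooks most activated mouse fibroblasts, probably through lag, and weakens comparisons with the supposed negatives.

For that sort of dilution, some of your cells must lie beyond the tool's reach. TgHoxa3-Cre's blind spot is caudal r6, which MafB-Cre does cover. Neurons born there keep the gene in TgHoxa3-Cre mutants and can falsely appear not to need it. Yours come from r5, inside the domain of both drivers, so none originates in the gap.

Use the mice you have. Set up the TgHoxa3-Cre cross, confirm deletion as you would for any conditional allele, and compare nerves with those of littermate controls. Extra coverage of r6 would reach no additional abducens neurons.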